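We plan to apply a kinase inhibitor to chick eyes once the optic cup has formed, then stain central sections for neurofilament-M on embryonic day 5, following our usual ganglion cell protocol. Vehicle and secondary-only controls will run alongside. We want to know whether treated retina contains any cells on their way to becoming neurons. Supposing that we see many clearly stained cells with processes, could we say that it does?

Your readout rests on one marker, and markers in developing tissue are often shared more widely than their reputations suggest. That misleads when a claim assigns all the stained cells to one type. Neurofilament-M is a good example: like RA4, it appears transiently in precursors of every retinal neuronal class. A ganglion cell count based on it runs high, whatever the cells' shape or position, and would call for Islet1 with Prox1 instead.

But you are asking about neurons of any kind. Your stained cells may well include amacrine or photoreceptor precursors, and each answers the question as well as a ganglion cell would. So yes, use the stain as planned, and report that treated retina contains neuronal precursors and young neurons.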